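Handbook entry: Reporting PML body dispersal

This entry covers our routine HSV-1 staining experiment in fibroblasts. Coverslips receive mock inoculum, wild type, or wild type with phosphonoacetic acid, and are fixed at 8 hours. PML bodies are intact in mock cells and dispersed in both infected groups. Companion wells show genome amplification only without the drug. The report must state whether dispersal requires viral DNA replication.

1. Note whether the drug removed the response. A lost response is ambiguous because polymerase inhibition also lowers viral RNA, and it calls for an ICP4 mutant and spike-in RNA measurements. Here dispersal persists, so neither is needed.
2. Attach the qPCR comparison with input genomes, because the conclusion depends on an effective block.
3. Score coverslips against mock as usual, to document the dispersal.
4. Report that replication is not required, since dispersal occurred without it. This leaves open whether replication contributes in untreated cells.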